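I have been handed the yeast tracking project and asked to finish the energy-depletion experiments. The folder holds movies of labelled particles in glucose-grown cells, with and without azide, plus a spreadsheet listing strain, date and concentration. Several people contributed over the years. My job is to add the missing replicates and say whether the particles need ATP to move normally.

The spreadsheet does not tell me how the azide went in, and I need that before combining anything. Dosing a growing culture can give around double the slowing seen when cells are first washed without sugar. Stronger acidification is the suspected cause, though nobody knows why washing protects. I will sort the old movies by delivery using the notebooks, and set aside any I cannot place.

For new work I will fix one route, since I want an ATP drop like starvation's: about five sugar-free washes with spins of one to two minutes, then 30 minutes in 2% glucose with 0.02% azide. Running direct addition alongside will let me interpret the older data. Untreated, starved and washed-then-refed controls must share the medium pH.

My readout will be one minus the treated-to-untreated ratio of MSD slopes. I also need luciferase ATP values, calibrated pHluorin readings and cell volumes for each route. Then I will match the pH with sorbate and the shrinkage with NaCl. If either slows particles equally, I cannot claim that the azide effect demonstrates ATP dependence.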